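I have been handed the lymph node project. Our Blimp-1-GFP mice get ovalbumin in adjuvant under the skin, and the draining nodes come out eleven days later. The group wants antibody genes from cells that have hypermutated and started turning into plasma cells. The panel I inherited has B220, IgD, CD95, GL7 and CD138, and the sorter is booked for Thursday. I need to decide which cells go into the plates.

My instinct is to take GFP-positive cells from the usual GL7-high gate. But germinal center cells seem to shed GL7 as Blimp-1 climbs, so I would lose the more advanced ones. Ignoring GL7 is no better, since that lets in GFP-dim cells with mostly germline genes.

So I will gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP. Wild-type germinal center cells will set my detection threshold, and the appearance of CD138 will help separate bright from dim. I want GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells. I do not want GL7-negative dim cells or conventional B220-intermediate, CD138-positive plasma cells, which should be largely unmutated this early. I will index-sort straight into PCR plates so I can refine the plasma cell boundary afterward.

This pattern rests on limited evidence from spleen and another antigen, so I must check it in nodes. I will sequence a few cells from every fraction, rejects included, and keep fractions where most cells exceed the error background of follicular B cells.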